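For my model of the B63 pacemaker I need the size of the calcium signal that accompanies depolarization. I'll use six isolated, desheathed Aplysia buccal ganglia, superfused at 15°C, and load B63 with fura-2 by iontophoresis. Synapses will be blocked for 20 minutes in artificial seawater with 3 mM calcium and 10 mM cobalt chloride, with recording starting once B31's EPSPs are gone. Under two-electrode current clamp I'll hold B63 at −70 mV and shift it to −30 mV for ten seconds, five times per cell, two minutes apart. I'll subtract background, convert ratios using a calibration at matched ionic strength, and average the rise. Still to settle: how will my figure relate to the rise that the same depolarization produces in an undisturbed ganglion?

I'm picturing what B63 experiences before the first step. Its external calcium falls from the usual 10 mM or so to 3 mM, and it spends 20 minutes in 10 mM cobalt. B31's EPSPs disappear because calcium can no longer enter terminals well enough to release transmitter. But the ganglion is desheathed, and cobalt reaches the calcium channels on B63's soma and neurites just as readily. The signal to start recording is therefore evidence that the process I want to measure has been suppressed.

Now the cell moves from −70 to −30 mV. Normally, voltage-gated channels would admit calcium, which could trigger further release from stores. Here the electrodes deliver the same voltage change, but the channels face about a third of the normal calcium and a threefold excess of blocker over it. Most influx is lost, along with its amplification. For the figure to survive, the normal rise would have to be nearly independent of calcium entry, which is implausible for a ten-second depolarization. Spontaneous store release may continue, but it would not represent the missing response.

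I also wonder whether cobalt leaks in during the wait and repeated steps, since it quenches fura-2. Modest quenching largely cancels in the ratio, so I regard this as secondary. Neither background subtraction nor calibration can restore calcium that never entered.

I expect your figure to be a severe underestimate, possibly close to zero, with no dependable correction factor. I would measure in normal-calcium, cobalt-free seawater, using two-electrode voltage clamp to impose the step despite synaptic input. If network activity is troublesome, I would use quiet intervals or receptor antagonists, since high-divalent saline also changes calcium entry. Adding cobalt at the end would then show how much of the rise depends on influx.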